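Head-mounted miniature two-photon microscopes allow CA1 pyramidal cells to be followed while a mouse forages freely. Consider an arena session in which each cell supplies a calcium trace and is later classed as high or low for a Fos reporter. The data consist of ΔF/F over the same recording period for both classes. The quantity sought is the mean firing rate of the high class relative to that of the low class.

Begin with how spikes become fluorescence.

1. Let one spike contribute a transient of area a. If transients add roughly linearly, a cell firing at rate r for time T accumulates an area of a × r × T. Its integrated ΔF/F per second is S = a × r.

2. Write this for the high (H) and low (L) classes and divide. This gives S_H/S_L = g × (r_H/r_L), where g = a_H/a_L.

3. Observe that reading rates from shared inference settings assumes g = 1. In slices, however, Fos-induced CA1 pyramidal cells produce smaller transients per action potential, with similar kinetics and intrinsic electrophysiology. A lower transient of the same shape has less area, so expect g < 1 and a relative undercount of Fos-high spikes. Neither changing microscopes nor averaging more cells cancels this factor.

4. Rearrange to obtain **r_H/r_L = (S_H/S_L)/g**. With a purely hypothetical g of 0.75, equal signals correspond to a third more spikes. For any g below one, a larger Fos-high signal understates the firing difference. A smaller signal is ambiguous until g is known.

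5. Measure g, since the answer hinges on it and no portable value is established. With the foraging experiment's indicator and expression method, image neighbouring induced and non-induced cells in current clamp. Trigger n spikes over a range of counts, including bursts. Compare peak, area and decay at each count, and calculate a = area/n for each class.

6. Substitute g, carrying through the uncertainty across animals. If it changes with n, report a range of firing ratios.

7. Test for losses that the algebra omits. Thresholds can discard small transients, so bring the calibration traces to in vivo noise levels, run the inference, and compare the fractions of spikes recovered.

The expectation that g < 1 rests on limited slice evidence and should not be assumed for other regions, reporters or indicators. During foraging, equal signals could also reflect a different spike pattern, which only electrical recording can separate from spike number.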